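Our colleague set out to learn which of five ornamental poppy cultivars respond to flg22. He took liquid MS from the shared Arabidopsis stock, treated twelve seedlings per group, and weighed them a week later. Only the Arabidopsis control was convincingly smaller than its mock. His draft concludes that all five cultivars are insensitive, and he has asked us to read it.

The conclusion is premature because the shared stock contains 1% sucrose. That much sugar can let a responsive poppy grow about as well with flg22 as without it. Arabidopsis stays sensitive in this medium, so his control would have passed either way.

He should repeat the assay in liquid MS with vitamins and no sucrose, at pH 5.7, giving 5 µM flg22 or water for five to seven days. The case against sucrose is not airtight, so matching groups with 1% sucrose belong alongside, with identical MS strength and neither medium refreshed. He needs at least eight seedlings per group and an independent repeat.

Within each cultivar, medium, and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). A reduction of around a quarter would be ordinary for poppy. If it appears only without sugar, the draft should describe a medium-dependent response. Any cultivar that remains uninhibited needs a reactive oxygen test, such as luminol on leaf discs, before he labels it insensitive.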